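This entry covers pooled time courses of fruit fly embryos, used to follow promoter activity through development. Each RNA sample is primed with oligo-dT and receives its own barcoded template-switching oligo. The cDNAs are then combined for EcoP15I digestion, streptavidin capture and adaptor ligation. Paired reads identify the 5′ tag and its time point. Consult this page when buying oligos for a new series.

Most people would biotinylate only the barcoded oligos, but unmodified oligo-dT can contribute byproducts containing its own sequence.

1. Buy the oligo-dT primer and every switching oligo with 5′ biotin-TEG, because modifying the primer suppresses those products.
2. Reserve the PCR handle for the switching oligos, since poly(A) ends will also bind the beads.
3. Amplify from that handle and the ligated adaptor, so that poly(A) ends are left behind.
4. Pilot modified and plain primers on identical RNA, because evidence is limited. Compare the fractions of unfiltered reads matching the primer in either direction.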